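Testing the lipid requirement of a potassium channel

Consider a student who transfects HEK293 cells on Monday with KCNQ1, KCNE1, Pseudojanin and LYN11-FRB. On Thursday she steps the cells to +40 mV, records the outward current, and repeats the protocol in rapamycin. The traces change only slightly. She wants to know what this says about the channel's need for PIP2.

She cannot tell yet. Pseudojanin is active before recruitment and, with its anchor, may leave almost no current for rapamycin to affect. Because laboratories report differing outcomes, check your own cells.

Record 10–25 fluorescent cells without rapamycin, two minutes after break-in, retaining those with tiny currents. Do likewise with phosphatase-dead Pseudojanin plus anchor. Divide currents by capacitance and calculate basal inhibition as 1 − (mean active density / mean dead density). Trust before-and-after ratios only when these baselines agree. Otherwise, report the deficit and treat the ratios as describing whatever current survived.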